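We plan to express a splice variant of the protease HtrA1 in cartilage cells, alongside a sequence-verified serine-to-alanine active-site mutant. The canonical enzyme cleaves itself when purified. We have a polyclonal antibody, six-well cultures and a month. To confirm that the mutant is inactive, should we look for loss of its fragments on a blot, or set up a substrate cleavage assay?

The first option treats a product as the signature of one maker. A fragment records that a cut occurred, but anything able to reach the site could have made it. Your variant will meet cartilage-cell proteases that the purified enzyme never faces, so its fragments might persist and lead you to discard a good control.

Mutating the active site abolishes only the protein's own cutting, and a variant need not be processed like the canonical form. In melanoma cells, an 84 kDa calpain-3 variant and its mutant look much alike on blots, probably because other enzymes cut both, yet essentially only the wild type damages the cells. Whether HtrA1 behaves similarly needs testing, so choose the substrate assay. Compare matched amounts of wild type and mutant with an empty-vector preparation. An inactive mutant should stay at background while the wild type cleaves the substrate.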